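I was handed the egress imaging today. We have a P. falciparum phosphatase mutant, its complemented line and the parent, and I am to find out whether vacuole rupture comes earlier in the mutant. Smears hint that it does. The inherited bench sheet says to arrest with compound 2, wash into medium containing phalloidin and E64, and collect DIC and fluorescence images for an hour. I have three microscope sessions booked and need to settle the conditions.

The usual move is to keep E64 in so that cells stay put for scoring, but it can delay the very event I am timing. Vacuole rupture and poration could come about twofold late. Worse, if this phosphatase acts through a cysteine protease, all three lines might look alike, however evenly I dose them.

My main movies will therefore have no E64. I will hold every line for five hours in 1 µM compound 2, wash into phalloidin medium at 37°C, and call that time zero. The pilot will run from minute 4 to minute 30 and set the later windows. In DIC, I am looking for a sudden loss of contrast as the merozoites become distinct and mobile.

A fast mutant may burst before I start. I must keep those cells as "at or before 4 minutes" and also count those that never burst.

Reports of the delay are mixed, and masking is less certain still. I will add separate E64 dishes each session and see whether the mutant-minus-parent gap shrinks.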